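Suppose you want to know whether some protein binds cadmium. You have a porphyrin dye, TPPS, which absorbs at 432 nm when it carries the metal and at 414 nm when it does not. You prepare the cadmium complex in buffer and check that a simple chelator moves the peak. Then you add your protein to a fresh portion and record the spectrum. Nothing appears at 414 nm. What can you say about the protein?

Notice that a sulfonated dye is now sharing a cuvette with a protein. Proteins can bind this dye, and binding moves its absorbance to the red. With just 18 nm between your two bands, dye that has lost its metal can look as though it never did. So you cannot yet say anything, and adding more protein will probably deepen the disguise.

The cure is 0.1% SDS, which keeps the dye from associating with the protein. Take 50 mM HEPES–NaOH at pH 8.0, with 2 µM TPPS and 6 µM cadmium sulfate. Wait for the complex, add the detergent, and then add roughly 0.05 mg/mL protein. Relative to a blank without protein, a binder should now raise 414 nm and lower 432 nm.

How do you know the disguise is gone? Add EDTA while the protein is present and watch for the free-dye peak. Check too that a nonbinder such as lysozyme does nothing.

Experience with this recipe is narrow, and weak, slow or detergent-sensitive binders may escape it. When the answer matters, follow up with calorimetry in ordinary buffer.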